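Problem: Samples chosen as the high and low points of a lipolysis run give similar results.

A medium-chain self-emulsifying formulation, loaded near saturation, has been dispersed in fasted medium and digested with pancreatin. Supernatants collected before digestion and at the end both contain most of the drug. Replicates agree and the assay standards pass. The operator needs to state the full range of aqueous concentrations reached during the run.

Keep the sample taken just before enzyme addition, and move the low sample to about 5 minutes after it. Fine droplets count as aqueous, so dispersion often gives the maximum. Early digestion can send drug into a dense oil and precipitate, and later recovery can almost erase that trough by the endpoint.

1. Run a pilot if possible, using the intended loading and enzyme activity. Withdraw small aliquots during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. Include an earlier time if you need the exact minimum.
2. In the main run, draw the high sample at the very end of dispersion.
3. Draw the low sample at the pilot's minimum, or at about 5 minutes without a pilot. Add lipase inhibitor immediately, since the mixture is changing fast.
4. Spin every sample under the same conditions, such as 9,800 g for 15 minutes at 37 °C. Do not pick up the drug-rich oil lying just above the pellet, because it will inflate the result.
5. Measure an unspun aliquot as well. Percent aqueous is 100 × aqueous concentration / total concentration, corrected for dilution by enzyme and titrant. Compare different loadings by absolute concentration.
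6. Check that the high value is close to the total and the low value is well beneath it. If not, return to the time course. Relabelling samples cannot recover a missed extreme.

Some compositions behave differently. Lipophilic salts at roughly 10% by weight or more can separate as oil during dispersion and later precipitate, so dispersion may not give their maximum. Blends with around 60% surfactant and 30% lipid may form no dense oil and decline only slightly.

The supporting evidence covers one acid and its salts, so verify the timing for other drugs, long-chain lipids or fed media. These values include drug in droplets and micelles and need not predict free concentration or membrane flux.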